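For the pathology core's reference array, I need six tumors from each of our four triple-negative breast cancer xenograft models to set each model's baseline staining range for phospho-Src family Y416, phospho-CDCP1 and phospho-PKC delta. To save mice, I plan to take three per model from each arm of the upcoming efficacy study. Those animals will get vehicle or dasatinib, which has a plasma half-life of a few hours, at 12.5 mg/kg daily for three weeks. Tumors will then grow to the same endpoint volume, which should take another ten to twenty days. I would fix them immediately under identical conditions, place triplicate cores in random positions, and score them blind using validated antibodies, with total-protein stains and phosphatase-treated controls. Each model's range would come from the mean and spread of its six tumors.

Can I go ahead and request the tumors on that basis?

With a half-life of a few hours, dasatinib should be long gone after ten to twenty days, and because it binds reversibly, I would not expect any direct inhibition of Src at harvest. Your matched endpoint volumes and immediate fixation also deal with the obvious worries about tumor size and phosphate loss.

What concerns me is which cells will make up those tumors. A xenograft contains cells that differ in how much they depend on Src and CDCP1. Three weeks of dasatinib may hold back the most dependent ones and favor those that use other pathways, or those with enough Src activity to tolerate the dose. The tumor you collect grows from whatever that treatment left, and clearing the drug does not restore the original proportions. Lasting changes in stroma or signaling could add to this. Since Src phosphorylates CDCP1 and promotes PKC delta phosphorylation through it, all three stains could move together.

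The dose may be too modest to cause much selection, and I can't predict the direction of any shift. But you are running an efficacy study because you expect it to do something, so we can't assume it leaves no trace. Your staining controls won't settle this, because they would simply confirm that an altered signal was real. Triplicate cores and blind scoring would likewise give you a good measurement of an altered tumor.

Now think about what happens to the range. If half the tumors are shifted, the mean moves and the spread probably widens, and the core later judges other samples against a baseline that already includes a treatment effect. Comparing the arms before pooling would offer little reassurance, since three against three could easily miss a meaningful difference.

So I am quite sure you should change the request. Ask for six vehicle tumors per model, chosen at random, and keep the rest of your protocol. The array needs only small cores, so sharing those blocks with the efficacy study should cost no extra mice. If a vehicle arm has fewer than six, make up the number with untreated tumors of that model, grown and fixed the same way.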